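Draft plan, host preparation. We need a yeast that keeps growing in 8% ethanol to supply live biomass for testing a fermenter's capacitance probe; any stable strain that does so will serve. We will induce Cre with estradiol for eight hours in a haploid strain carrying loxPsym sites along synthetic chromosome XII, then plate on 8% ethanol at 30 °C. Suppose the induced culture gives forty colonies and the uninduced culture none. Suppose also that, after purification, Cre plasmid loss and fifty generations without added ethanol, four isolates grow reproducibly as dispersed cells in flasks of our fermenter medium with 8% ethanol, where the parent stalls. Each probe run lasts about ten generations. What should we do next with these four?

The four isolates have one job, which is to supply living, growing cells in 8% ethanol for about ten generations. Forty colonies against none suggests that Cre-driven rearrangement helped, although the induced culture also saw estradiol, and an isolate could carry an unrelated mutation or a ploidy change. Those possibilities would matter for a claim about chromosome XII. They do not matter when any stable strain will serve.

Temporary adaptation could make selected cells outperform a parent that had never seen ethanol. However, fifty generations without added ethanol should have diluted away that conditioning, and the isolates still grow. The same interval is five times a probe run, which argues against troublesome instability. With the Cre plasmid gone, continued scrambling is unlikely.

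Growth on plates could have reflected evaporation or shelter within a colony. The flask comparison answers that, because the isolates grow reproducibly in the actual fermenter medium while the parent stalls under the same conditions. Clumping could disturb both sampling and the capacitance signal, but these cells are dispersed.

Rearranged strains may have a different cell size from ordinary yeast, which would change capacitance per cell. That affects the calibration factor, as it would for any new strain, and intact cells should still polarize and give a signal. The fermenter will also differ from a flask in mixing and aeration, but nothing here suggests that this would abolish tolerance, and the first run will show it directly. Sequencing, mapping or rebuilding the rearrangements would not change which material is usable.

I would freeze all four as glycerol stocks, choose the one that grew most consistently in the existing flask data, and take it straight into the probe test at 8% ethanol. My one precaution would be to start each run's seed culture from the frozen stock, so that total propagation stays near the span already tested. I am quite sure that host preparation is finished and expect the chosen isolate to serve.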